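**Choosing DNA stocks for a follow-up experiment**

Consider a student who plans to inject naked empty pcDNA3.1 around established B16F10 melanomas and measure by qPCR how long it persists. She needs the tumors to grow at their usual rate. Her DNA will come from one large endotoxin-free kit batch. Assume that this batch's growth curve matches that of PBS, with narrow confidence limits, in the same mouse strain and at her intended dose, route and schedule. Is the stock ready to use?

It is, and the growth curve is the reason.

Concern arises when a vector is presumed inert on the strength of a kit label or an endotoxin reading. Peritumoral empty pcDNA3.1 purified only with the EndoFree anion-exchange kit slows established B16F10 tumors, even when it assays below 0.1 EU/ml. Unchanged survival is also poor reassurance, since the slowing occurs without a significant gain in survival. A batch that inhibits growth should be repurified with Triton X-114, along with any plasmid to be compared with it. Vector prepared that way has minimal antitumor activity.

This student, however, has direct evidence about the property she needs. It concerns tumor growth, applies to her own batch under her own conditions, and is precise enough to exclude a meaningful delay. Whatever makes other preparations active, further extraction would have no problem to solve here, and it would cost time and DNA.

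She should dilute the existing stock in PBS, keep her dose, schedule and routine controls, and begin the persistence measurements.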